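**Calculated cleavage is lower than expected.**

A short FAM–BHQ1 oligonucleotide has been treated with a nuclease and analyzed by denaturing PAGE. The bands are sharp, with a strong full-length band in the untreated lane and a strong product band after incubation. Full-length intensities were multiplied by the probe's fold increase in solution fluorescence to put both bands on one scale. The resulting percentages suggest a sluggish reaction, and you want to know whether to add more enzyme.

The strong band in the untreated lane is the clue. If the solution multiplier applied to the gel, that band would be faint. BHQ1 can stop doing most of its job during a denaturing run, leaving uncut probe with over half the brightness of product, mole for mole. A large multiplier, whether measured in solution or predicted from FRET distance, then counts the uncut material several times over. A reaction that is halfway finished can look a fifth finished or less.

Repair the calculation before changing the reaction.

1. Verify the full-length position with no-enzyme and inactive-enzyme lanes. Brightness alone is no reason to discard the probe, whose quenching should be tested in solution.
2. Run a single-turnover time course in buffer, loading equal amounts per lane. Image before staining and subtract background.
3. If the kinetics are first order, fit product to P(t) = Pmax × (1 − exp(−kt)) and substrate to S(t) = C + (S0 − C) × exp(−kt), using one shared k. S0 is the initial substrate signal, and C is its plateau.
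4. Replace your multiplier with f = Pmax/(S0 − C). Alternatively, use the signal ratio of fully cleaved to intact standards loaded in equimolar amounts.
5. Recompute the fraction cleaved as P/(P + f × S). Do not simply drop the multiplier, since residual quenching would make cleavage look somewhat too high.
6. Plot P + f × S against time. It should be flat. An upward trend indicates too low an f, while a downward trend indicates too high an f or sample loss.
7. Check that gel and solution rates are comparable in the same buffer.

The quencher is probably modified chemically during the run, although this is unproven and the extent may differ between systems. Remeasure f whenever the probe or gel conditions change.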